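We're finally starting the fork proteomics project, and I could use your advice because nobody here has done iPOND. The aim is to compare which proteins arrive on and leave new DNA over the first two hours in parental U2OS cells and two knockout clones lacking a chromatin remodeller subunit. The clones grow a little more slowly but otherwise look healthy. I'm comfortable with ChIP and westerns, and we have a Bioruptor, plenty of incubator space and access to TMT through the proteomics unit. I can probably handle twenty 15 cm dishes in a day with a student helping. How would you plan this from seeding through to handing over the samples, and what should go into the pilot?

I'd use a 15 minute EdU pulse with 0, 30 and 120 minute chases, in three replicates. Cell number is your constraint: standard iPOND uses about 100 million cells per sample, or ten or more dishes of subconfluent U2OS. If six dishes suffice, you can harvest all three lines together for one time point daily, making nine harvest days plus controls. Randomise their order and freeze the pellets.

- Seed two days ahead for 70% confluence, plating the clones more densely, with a spare dish for counting.
- Pulse with 10 µM EdU, wash, and chase in warm, equilibrated medium containing 10 µM thymidine. Stagger the dishes to keep timing exact.
- Fix in 1% formaldehyde for 20 minutes, quench with glycine, scrape, wash and store at −80°C.
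- Process each replicate together. Permeabilise in 0.25% Triton for 30 minutes, then click for one to two hours with 10 µM biotin azide, 2 mM copper sulphate and 10 mM fresh ascorbate.
- Sonicate in 1% SDS to about 100 to 300 bp, clarify, save input, dilute twofold and capture on streptavidin.
- Wash with SDS buffer, 1 M NaCl and finally detergent-free buffer. Agree on bead handover with the unit, since Tris interferes with TMT labelling.

Run one TMT plex per replicate, containing nine samples, a no-click control and a pooled reference.

For the pilot, compare parental pulse, 60 minute chase and no-click samples at six dishes each. PCNA should be strong after the pulse, fall with the chase and be absent without click, while H3 persists. Send some for a trial MS run. Also measure EdU incorporation by flow cytometry in all three lines, because fewer S phase cells or slower forks can mimic reduced recruitment. Adjust cell numbers accordingly and compare each line's chases with its own pulse.

If the signal is weak, pool two harvests per sample and drop the 30 minute point before sacrificing replicates.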